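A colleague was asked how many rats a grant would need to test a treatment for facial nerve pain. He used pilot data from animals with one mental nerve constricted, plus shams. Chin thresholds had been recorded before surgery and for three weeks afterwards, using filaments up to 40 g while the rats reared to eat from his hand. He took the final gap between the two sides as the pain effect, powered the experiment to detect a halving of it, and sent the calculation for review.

The gap uses the uninjured side as a fixed reference, yet in feeding rats that side's threshold can roughly double after constriction. The injured side may not have changed at all, leaving the grant powered to reverse hypersensitivity that does not exist.

The measurement itself is suitable. Rats trained to rear and eat continuously present the chin, and reaching 40 g accommodates their typical thresholds of about 16–32 g. A 15 g paw set would have truncated both the readings and their variance.

He should calculate log10(final threshold/mean baseline) separately for each side and compare these changes with shams. The drift has been described by only one laboratory, so his own baselines are the test. If the injured side fell relative to shams, he should take half that difference as the target effect, d. With s as the standard deviation of the changes, about 16s²/d² rats per group gives 80% power at a two-sided 5% level.

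If only the uninjured side moved, he needs another outcome, perhaps cold-evoked grooming, before proposing any sample size.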